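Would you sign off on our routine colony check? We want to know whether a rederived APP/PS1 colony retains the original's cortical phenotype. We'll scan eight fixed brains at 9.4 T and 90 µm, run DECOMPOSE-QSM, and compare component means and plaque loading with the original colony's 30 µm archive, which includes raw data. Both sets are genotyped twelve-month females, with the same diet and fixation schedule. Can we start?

Most reviewers would ask about age and sex, since both affect amyloid burden, but you have matched them.

The benchmark, however, resolves objects that the new measurement will not. Objects smaller than a voxel lose contrast against their neighbours, and the fields around them are recorded incompletely. Both detection and any fitted division of the signal can then depend on the grid.

Your objects are plaques, typically below 70 µm and predominantly diamagnetic. At 90 µm, expect measured loading to fall by something like 60%, though that is only a rough guide. Regional means offer no refuge. Probably because of the same loss of detail, the diamagnetic magnitude goes down while the paramagnetic mean goes up. An unchanged colony would look poorer in amyloid and richer in iron, and you might discard it.

Change the acquisition to 30 µm before you start, and process both sets identically, with complex denoising and echoes of about 3–15 ms. If time rules that out, bring the archive to 90 µm by cropping k-space at its existing field of view. Repeat unwrapping, background removal, inversion of each echo and decomposition, without changing the kernels' physical sizes. Don't substitute a correction factor or smoothed maps. Detect plaques on the diamagnetic map, bearing in mind that coarse scans select the larger ones, and keep plaque means separate from cortical means. Judge the colony only against archive values at its own voxel size.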